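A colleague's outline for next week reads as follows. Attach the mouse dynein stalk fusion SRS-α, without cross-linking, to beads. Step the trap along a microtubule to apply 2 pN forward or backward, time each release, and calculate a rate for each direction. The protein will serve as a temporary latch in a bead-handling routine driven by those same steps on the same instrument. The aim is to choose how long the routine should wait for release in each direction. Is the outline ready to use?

This construct does call for care when someone wants to describe directional release as a property of the protein alone. It lets go faster forward than backward after trap jumps, whereas slow ramps reveal no detectable difference. A claim of that kind would need both protocols on one preparation, compared at shared forces.

Here, however, the latch will operate under the very steps used to measure it. Release after sudden loading is the quantity required. Whether the loading spike alters the bond or the two assays simply sample it differently, the waiting time should come from the protocol that the routine will use. Adding ramps would not change that choice.

Keep the forward and backward events separate. For each set, divide the number of releases by the total attached time under load to obtain the average rate. Also plot the fraction still attached against time, and read off the wait that leaves acceptably few beads bound. Record the force and rise time with those values. The outline is approved, so go ahead with the steps.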